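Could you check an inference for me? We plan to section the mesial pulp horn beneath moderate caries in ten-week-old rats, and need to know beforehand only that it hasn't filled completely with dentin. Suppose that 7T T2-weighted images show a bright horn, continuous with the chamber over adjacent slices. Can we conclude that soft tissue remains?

I hesitate whenever a signal beneath a lesion is interpreted, because one shared by healthy and diseased tissue cannot tell them apart. In young rats, horns are bright in sound molars as well as under moderate caries, so that appearance would not support a claim of early pulpitis.

Your horns may well be bright for entirely normal reasons, but healthy and inflamed pulp give the same answer to your question. Both are soft tissue, whereas mineralized dentin loses its signal too quickly to appear bright on a conventional T2-weighted image. You can conclude that soft tissue remains there, and section those teeth as intended.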